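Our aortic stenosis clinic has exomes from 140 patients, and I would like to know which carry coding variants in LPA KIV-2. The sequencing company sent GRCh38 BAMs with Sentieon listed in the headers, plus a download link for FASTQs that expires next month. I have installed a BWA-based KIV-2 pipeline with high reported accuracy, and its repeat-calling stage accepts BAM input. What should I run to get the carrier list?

Download the FASTQs and realign all reads to the full genome with that pipeline's validated BWA version, command and reference. Feed those new BAMs to the repeat-calling stage.

Although Sentieon reimplements BWA-MEM, the company's run may have distributed reads differently among LPA's kringles. Collapsing extracted reads onto one unit carries those assignments forward as missed or spurious variants, so the advertised accuracy cannot be assumed.

The loss can be large, but evidence is slim and the responsible difference unknown. Trust the delivered BAMs only after several patients, analyzed both ways, show identical calls.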